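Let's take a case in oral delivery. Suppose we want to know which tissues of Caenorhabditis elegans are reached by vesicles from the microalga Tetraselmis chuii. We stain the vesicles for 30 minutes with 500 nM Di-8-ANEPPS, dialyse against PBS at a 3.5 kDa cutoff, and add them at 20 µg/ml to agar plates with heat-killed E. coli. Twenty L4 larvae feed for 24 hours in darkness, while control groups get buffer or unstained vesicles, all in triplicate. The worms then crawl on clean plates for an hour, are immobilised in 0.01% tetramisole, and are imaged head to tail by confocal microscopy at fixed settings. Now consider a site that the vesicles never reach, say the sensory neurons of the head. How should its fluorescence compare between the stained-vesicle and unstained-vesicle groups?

If I ended up wrongly reporting delivery to head neurons, with both controls dark, where would the error have entered? Buffer and unstained vesicles reveal autofluorescence, but neither contains dye, so neither can show where Di-8-ANEPPS travels on its own.

That takes me back to the dialysis. The dye is only about 0.6 kDa, but it is very lipophilic and poorly soluble in PBS. Aggregates can stay behind a 3.5 kDa membrane, and dye held in vesicles can later transfer to other lipids. Its weak fluorescence in water is no protection, because it brightens in whichever membrane it enters.

Would that little dye reach neurons? Several amphid neurons have ciliated endings open to the environment, and they take up lipophilic dyes directly, which is the basis of routine DiI filling. No ingestion is needed. The 500 nM stain is roughly twentyfold below a usual filling concentration and is diluted further on the plate, so labelling may be modest. However, exposure lasts 24 hours instead of an hour or two, and the dye accumulates in a few small cells against a low background. An hour on clean plates clears the gut lumen but will not strip neuronal membranes.

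I therefore expect the head sensory neurons to be brighter in the stained-vesicle group even though no vesicles reach them, and the tail phasmids may light up too. I would add dye without vesicles, dialysed identically, and the vesicle-depleted supernatant of the stained preparation. Because those can miss dye transfer from vesicles, I would confirm any destination with a covalent label.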